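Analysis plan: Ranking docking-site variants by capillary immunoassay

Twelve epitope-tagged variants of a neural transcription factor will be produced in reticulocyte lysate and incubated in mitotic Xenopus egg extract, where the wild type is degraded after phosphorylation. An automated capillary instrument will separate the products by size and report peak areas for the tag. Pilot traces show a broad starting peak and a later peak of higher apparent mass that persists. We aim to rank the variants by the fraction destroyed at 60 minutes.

Each variant will be assayed both untreated and after exposure to bead-bound alkaline phosphatase, and the ranking will await that comparison. Kinases in the translation lysate can modify a protein before the assay begins. If partial phosphorylation signals destruction while extensive phosphorylation protects, this early start increases survival, possibly by different amounts for different variants. Capillary detection does nothing to remove that bias. Since support comes from a single muscle factor, we will measure the effect here.

Preparation. Desalting spin columns of about 6 kDa cutoff will be equilibrated in 20 mM Tris-HCl, pH 7.5. One share of each translation will be set aside, a second will receive phosphatase agarose for 30 minutes at 37°C, and a third will receive plain beads under the same conditions. The bead dose will be raised until the protein collapses to its fastest species. All shares will then be desalted, which holds back the beads and keeps the phosphatase out of the extract.

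Incubation. After comparing inputs side by side, we will combine 2 µL of each preparation, with similar tag signal, and 18 µL of a common extract at 25°C. We will collect 2 µL at 0, 10, 20, 40 and 60 minutes. Interphase and proteasome-inhibited reactions will serve as controls. Lysate lot, lysate fraction, calcium and EGTA will be fixed, and the series will be repeated in independent extracts. Lambda phosphatase digestion of immunoprecipitated protein will establish whether the shifted peaks are phosphorylated forms.

Calculation. The fraction destroyed equals one minus the ratio of the combined area of all substrate peaks to their combined area at time zero. Rates will be reported alongside endpoints.

Decision. If phosphatase, but not mock treatment, postpones the heavy peak and increases destruction for any variant, all variants will be ranked on treated material, with untreated values also shown. If the preparations agree throughout, we will use untreated material from then on.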